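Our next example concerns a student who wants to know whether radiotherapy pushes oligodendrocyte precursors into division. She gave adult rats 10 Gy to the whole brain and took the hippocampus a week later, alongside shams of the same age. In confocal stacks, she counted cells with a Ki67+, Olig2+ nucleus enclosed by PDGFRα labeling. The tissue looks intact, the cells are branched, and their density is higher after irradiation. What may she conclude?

A count of dividing cells is only as specific as the markers used to name them. After irradiation, microglia divide far more often, and some can label for NG2 while remaining branched. So when someone identifies precursors by NG2 and shape alone, microglia can slip in, however healthy the section appears. That person needs to add Iba1 and remove the positive cells.

Now look at what our student required. Every cell had PDGFRα around its nucleus and Olig2 inside it. That pair identifies oligodendrocyte precursors and excludes microglia. There may well be plenty of dividing microglia on her slides, but they fail her counting rule, so she has nothing to subtract and no reason to restain.

She should proceed in the ordinary way. She calculates cells per cubic millimeter for each rat and hippocampal region, then compares irradiated animals with shams. If the difference holds up statistically, she can report more proliferating precursors at one week. Whether the population grows, or produces new oligodendrocytes, would take a separate measurement.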